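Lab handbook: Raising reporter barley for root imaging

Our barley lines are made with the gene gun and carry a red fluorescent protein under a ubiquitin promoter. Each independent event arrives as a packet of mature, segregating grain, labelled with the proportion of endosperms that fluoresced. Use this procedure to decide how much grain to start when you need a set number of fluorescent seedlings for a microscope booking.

1. Halve a sample of bright and dark grains from every packet, numbering the halves in pairs. Include packets labelled 3:1, since even these can yield dark seedlings from bright endosperm. A constitutive promoter does not guarantee expression in both tissues.
2. Score the endosperm halves, germinate the embryo halves and score their roots. Record both positive (a), endosperm only (b), seedling only (c) or neither (d). Separate totals would hide mismatches.
3. Divide the number of seedlings needed by a/(a+b) to get the number of bright grains to start, then allow for germination losses. Use each packet's own fraction. Bombarded wheat loses roughly a tenth on average, but some events lose all. That guide rests on one cultivar and construct, so barley may differ.
4. Maintain several events. Where no seedlings express, starting more grain achieves nothing.
5. Choose plants by root fluorescence, because roots are what you will image.
6. Run PCR on dark seedlings to separate silent carriers from noncarriers. Recheck retained lines next generation, as expression can change.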